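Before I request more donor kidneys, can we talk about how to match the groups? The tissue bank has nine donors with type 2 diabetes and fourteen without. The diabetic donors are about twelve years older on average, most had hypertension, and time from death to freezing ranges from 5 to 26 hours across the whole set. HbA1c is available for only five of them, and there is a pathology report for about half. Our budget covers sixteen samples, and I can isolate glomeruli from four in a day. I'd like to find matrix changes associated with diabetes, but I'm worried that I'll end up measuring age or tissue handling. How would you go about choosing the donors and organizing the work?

I'd aim for eight pairs, matched first on age, ideally within five years, then on time to freezing, within about four hours, and on sex where possible. Favor older, hypertensive controls. If only six pairs match well, use those, since statistical adjustment can't rescue groups that barely overlap. If hypertension can't be balanced, describe your findings as associated with diabetes and hypertension together.

Before choosing, ask for eGFR, proteinuria, diabetes duration, medications, cause of death and storage time. Don't select on HbA1c, but check controls' records for evidence of diabetes. Request an adjacent section from every candidate for PAS staining and blinded scoring of sclerosis, fibrosis and autolysis. Exclude unrelated kidney disease and badly preserved tissue.

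Process two pairs a day over four days, with the same operator and reagent lots, spreading ages across days. Practice on spare tissue first, because frozen cortex sieves differently and sclerotic glomeruli can be lost selectively. Record glomerular counts and tubular contamination. Freeze the isolates, digest them together, and randomize injections with a pooled QC every four or five runs.

Analyze diabetes with pair as a blocking factor and control the false discovery rate. Plot hits against age and freezing delay, and expect to detect only fairly large changes. Keep tissue back to confirm the best by immunostaining, including the unused donors.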